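A label can change how its carrier associates with other molecules. Two peptides that assemble into fibers can appear to mix differently when their fluorescent dyes are exchanged, probably because each dye disturbs each peptide's interactions differently. Even sparse labelling doesn't guarantee safety.

Likewise, a mutant yeast protein reportedly aggravates faults in completing mitosis when it carries a detection tag, yet eases them without it. The mechanism is unknown, but both answers depend on the labelling.

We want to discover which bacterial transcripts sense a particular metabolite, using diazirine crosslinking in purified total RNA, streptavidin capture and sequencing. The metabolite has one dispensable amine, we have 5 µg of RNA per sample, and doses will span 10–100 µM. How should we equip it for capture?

Whatever we attach before binding becomes part of the binder and can contribute its own preferences. The metabolite corresponds to the peptide, and the capture handle to its dye. Desthiobiotin or its linker probably binds RNA weakly, so crosslinking would collect bystanders and we could overlook the sensor.

Installed beforehand, this tag can obscure a target in sequencing although competition looks convincing. Swapping labels is unnecessary when tagging can wait.

1. Acylate the metabolite's amine with a compact NHS ester carrying both a diazirine and a terminal alkyne, and make a matched ligand-free alkyne control.
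2. Incubate each with refolded RNA, irradiate and precipitate.
3. Click on desthiobiotin azide, even though about half the material may be lost.
4. Capture, and sequence triplicates against the control.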